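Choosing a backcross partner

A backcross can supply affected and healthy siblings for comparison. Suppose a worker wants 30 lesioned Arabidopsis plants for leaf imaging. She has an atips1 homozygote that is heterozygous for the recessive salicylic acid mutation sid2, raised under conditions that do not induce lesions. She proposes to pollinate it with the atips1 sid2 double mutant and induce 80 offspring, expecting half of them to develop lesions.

Every offspring of this cross inherits at least one sid2 allele, and in atips1 one is enough to prevent lesions. She should therefore expect essentially no lesioned plants. Dominance belongs to a particular trait and background, so an allele's usual description cannot settle a crossing plan.

The appropriate partner is the atips1 single mutant. Half of those offspring have two functional SID2 copies and form lesions, while the heterozygous half stay healthy. Selfing would be less efficient, giving three healthy plants for each lesioned one.

To obtain k lesioned plants with about 97.5% confidence, choose a family size N satisfying Np − 2√(Np(1−p)) ≥ k, where p is the lesioned fraction. With p = 0.5 and k = 30, about 80 plants suffice, before allowing for germination.

The evidence for this dominance rests on one allele combination, and it may not hold under stronger induction. Before making the cross, induce a few genotyped heterozygotes beside atips1 controls of equal age, using the intended light and day length. Healthy heterozygotes beside lesioned controls support the revised design.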